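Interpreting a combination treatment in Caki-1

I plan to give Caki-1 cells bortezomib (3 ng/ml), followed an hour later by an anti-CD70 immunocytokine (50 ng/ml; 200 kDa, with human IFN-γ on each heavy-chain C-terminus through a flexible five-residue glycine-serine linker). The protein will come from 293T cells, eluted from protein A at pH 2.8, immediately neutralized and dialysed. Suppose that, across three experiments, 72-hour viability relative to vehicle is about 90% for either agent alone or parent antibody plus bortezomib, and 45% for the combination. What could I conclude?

If the two agents acted independently, you would expect about 0.9 × 0.9, or 81%, viability. Your 45% is far below that, and the parent antibody control shows that CD70 binding and an Fc region are not enough to sensitize the cells to bortezomib.

Tethering could hinder IFN-γ dimerization or receptor binding, and the pH 2.8 elution could cost some activity because IFN-γ is acid-sensitive. However, the same preparation is used alone and in combination, so any loss applies to both arms. It would matter if you were comparing potency with free IFN-γ, but it cannot manufacture this interaction.

What does not automatically cancel is the difference between the fusion and parent antibody preparations, which could carry different amounts of endotoxin or aggregate. A contaminant would have to halve viability in the presence of bortezomib after affinity purification, dialysis and dilution to 50 ng/ml. That is much less likely than an effect of the cytokine itself.

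The fusion also differs from the parent in being able to bind cells through the IFN-γ receptor. Your dose is 0.25 nM, equivalent to roughly 8 ng/ml of IFN-γ, which could signal without any help from CD70 even if only partly active. This leaves the interaction intact, although you cannot credit it to targeting.

You could conclude that the immunocytokine and bortezomib together reduce Caki-1 viability substantially more than independent action predicts at these doses, about 45% against 81%, and that the effect very likely depends on the IFN-γ portion. Claiming CD70 dependence would additionally need competition with excess parent antibody or an irrelevant-antibody fusion, and claiming cell death rather than growth arrest would need a direct death readout.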